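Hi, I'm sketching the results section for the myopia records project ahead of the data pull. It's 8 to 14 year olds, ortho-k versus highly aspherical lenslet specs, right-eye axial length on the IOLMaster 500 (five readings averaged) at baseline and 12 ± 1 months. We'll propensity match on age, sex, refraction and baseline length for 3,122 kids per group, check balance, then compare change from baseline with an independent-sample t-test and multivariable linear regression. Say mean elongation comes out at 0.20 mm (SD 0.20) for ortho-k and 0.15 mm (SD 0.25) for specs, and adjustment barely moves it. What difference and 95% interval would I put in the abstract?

The independent-sample t-test was built for unrelated observations with similar variances and approximately normal means. One eye per child avoids correlation between eyes, and 3,122 children per group makes skew unimportant. With equal group sizes, the unequal variances also have virtually no effect. The standard error is the square root of (0.20² + 0.25²)/3,122, or 0.0057 mm, giving a 95% margin of 0.011 mm.

Matching does introduce some dependence, but ignoring it is usually slightly conservative. A within-pair correlation of 0.2 would shrink the margin only to about 0.010 mm, leaving the rounded interval unchanged.

Optical biometry measures from the corneal surface to the retinal pigment epithelium, so treating its change as growth assumes stable tissue at both ends. Ortho-k thins the central epithelium by roughly 0.01 to 0.02 mm, and either treatment can thicken the choroid. Corneal thinning makes ortho-k elongation look smaller, so it cannot have created the excess seen here. The underlying growth difference may be somewhat larger, which merits a sentence in the discussion, but the measured outcome remains valid.

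The abstract should give a difference of 0.05 mm (95% CI 0.04 to 0.06), or 0.039 to 0.061 before rounding. Suitable wording is: “Measured axial elongation at 12 months was 0.05 mm greater with orthokeratology than with highly aspherical lenslet spectacles (0.20 versus 0.15 mm; 95% CI for the difference, 0.04 to 0.06 mm; P < 0.001), with similar results after adjustment.”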